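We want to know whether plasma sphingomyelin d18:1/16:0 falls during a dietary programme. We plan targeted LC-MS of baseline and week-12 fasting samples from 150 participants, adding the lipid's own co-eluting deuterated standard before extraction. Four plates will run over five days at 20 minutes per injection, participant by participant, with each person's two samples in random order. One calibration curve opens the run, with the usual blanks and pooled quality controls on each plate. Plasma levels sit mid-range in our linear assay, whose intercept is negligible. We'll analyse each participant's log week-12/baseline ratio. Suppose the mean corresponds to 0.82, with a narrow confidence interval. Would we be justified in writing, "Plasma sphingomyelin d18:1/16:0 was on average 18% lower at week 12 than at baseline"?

A single opening calibration is most comfortable in a short run, and yours lasts five days, so drift is the first thing to consider. Sensitivity will probably change, but the co-eluting deuterated standard experiences essentially the same change, along with the same extraction losses and ion suppression. That also covers matrix differences caused by the diet.

The response of analyte relative to standard could still drift, or the amount of standard could differ between plates. However, with a linear response and negligible intercept, these errors are multiplicative and cancel in each participant's ratio when shared by both samples. The two injections are only about 20 minutes apart, and their random order prevents any remaining drift or carryover from consistently favouring one visit. Mid-range concentrations make saturation and the quantification limit irrelevant, and your blanks and pooled controls would expose a gross failure.

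Pairing does not equalise storage time, since baseline samples are twelve weeks older. But this sphingomyelin is chemically stable in frozen plasma, and any loss from the older samples would make week 12 look higher, so it would not explain a fall.

That leaves the wording. Back-transforming the mean log ratio gives a geometric mean ratio, and 0.82 corresponds to an 18% reduction, which is an appropriate average for proportional change. Without a comparison group you could not say that the programme caused the fall, but your sentence claims only a difference between two times.

So yes, you would be justified, and you can run the study as planned. Use the sentence as written, giving the geometric mean ratio of 0.82 and its confidence interval alongside it.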